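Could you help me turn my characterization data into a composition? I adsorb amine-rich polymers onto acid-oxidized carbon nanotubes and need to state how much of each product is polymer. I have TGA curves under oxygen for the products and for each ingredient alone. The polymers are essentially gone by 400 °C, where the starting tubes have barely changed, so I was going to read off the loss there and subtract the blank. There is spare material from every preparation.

Use some of that spare material for nitrogen elemental analysis, and base the composition on it. Your subtraction requires the tubes to be as stable inside the product as they are alone. With a polyamine on them, they can apparently burn in the same temperature range as the coating. Their carbon then gets recorded as polymer, and the answer may be two or three times too large. Curves of the separate ingredients cannot reveal something that happens only when they are together.

Here is how I would proceed.

1. Wash each product free of loose polymer and any reagent or solvent containing nitrogen. Save the liquids and dry the solid thoroughly.
2. Request replicate CHN measurements on the product, the oxidized tubes it came from and the neat polymer. Submit exactly the form you adsorbed, since quaternization and counterions alter the nitrogen percentage.
3. Confirm that the product's nitrogen exceeds that of the tubes by much more than the replicates vary. Precision suffers if the tubes are already rich in nitrogen.
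4. Using mass percentages, calculate polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes). The remainder is nanotubes. This assumes that binding leaves the polymer's composition unchanged.
5. Return to your curves. A loss far greater than this polymer content plus the bare tubes' contribution points to early combustion of the tubes.
6. For independent confirmation, assay the polymer in the saved liquids and deduct it from what you added.

The early burning has been inferred from a narrow range of materials, without direct observation, so make those checks and do not simply divide your TGA values by a fixed factor. Until the nitrogen values arrive, report mass loss as qualitative support for coating and leave the composition open.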